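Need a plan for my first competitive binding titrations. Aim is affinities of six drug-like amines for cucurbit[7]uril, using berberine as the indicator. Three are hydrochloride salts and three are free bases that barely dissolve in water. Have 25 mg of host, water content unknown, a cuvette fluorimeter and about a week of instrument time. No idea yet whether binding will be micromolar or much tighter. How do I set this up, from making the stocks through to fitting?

Measure berberine's affinity first, then use a rough titration of each amine to choose its conditions.

1. Use one medium throughout at 25 °C. Dilute buffer, such as 10 mM acetate at pH 4.7, keeps most amines protonated, though its cations compete for the host.

2. Dissolve about 3 mg of CB7 in 10 mL for a nominal 0.25 mM stock. Water and acid inflate the weight, so standardise it by titrating about 20 µM berberine with the stock and fitting the concentration, or against cobaltocenium by UV.

3. Make 1 mM amine stocks, adding one equivalent of HCl to the free bases. Dilute further if cloudy, and avoid DMSO.

4. Titrate 0.5 µM berberine with up to 20 µM CB7, exciting near 345 nm and reading near 500 nm. Expect a Kd around 1 µM, depending on salt.

5. Titrate each amine into 1 µM CB7 and 2 µM berberine, with both also in the titrant. Collect 15 to 20 points, waiting for stable readings, and check the amine's own fluorescence.

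6. Fit the full competitive mass balance with berberine's Kd fixed, since IC50 shortcuts fail here.

A sharp break at one equivalent gives only a lower limit on affinity. Repeat with 10 to 20 µM berberine, exciting near 420 nm to reduce absorption, or use NMR competition against a known tight guest. Allow two days for setup, one for scouting and two for replicates.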